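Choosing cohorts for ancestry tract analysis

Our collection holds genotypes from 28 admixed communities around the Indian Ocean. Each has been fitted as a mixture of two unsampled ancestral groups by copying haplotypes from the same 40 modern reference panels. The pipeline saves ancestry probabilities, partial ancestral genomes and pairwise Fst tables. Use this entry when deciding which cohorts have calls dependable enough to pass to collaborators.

1. Avoid ranking by Fst between sources. The model separates them through donors, so their divergence can be almost unrelated to expected accuracy.
2. Take each panel's Fst to the two sources, A and B. Average (A − B)²/[0.5(A + B)] over panels. This is Rst, which rewards panels that distinguish the sources.
3. Rank by Rst and independently check the lowest fits' dates, because these fits can be overconfident.
4. Set no cutoff, since Rst predicts only modestly and evidence is limited. Test it on simulations with the true sources withheld.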